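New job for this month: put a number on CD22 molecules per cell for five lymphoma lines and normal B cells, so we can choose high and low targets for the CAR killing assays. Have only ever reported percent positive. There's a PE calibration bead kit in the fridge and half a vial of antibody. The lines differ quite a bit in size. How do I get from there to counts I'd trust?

I'll stain at saturation with PE anti-CD22 and use the beads to convert fluorescence into antibodies bound per cell. That's the number to report, since one IgG can bind one or two CD22 molecules.

First I need to check the fridge stock. The beads must be in date, and the antibody must be a PE conjugate, ideally certified 1:1. If the ratio is unknown, or half a vial won't cover titration and repeats, I'll order one lot for the whole job.

- I'll titrate in twofold steps on the brightest line and pick a concentration on the plateau, which may exceed what I use for percent positive.

- For each sample, I'll Fc block 200,000 cells and stain for 30 to 45 minutes on ice, because CD22 internalises quickly. I'll wash twice and run them unfixed with a viability dye, gating normal B cells from PBMCs with CD19 APC.

- The beads go in every session at the same PE voltage as the cells, with everything in the linear range. I'll fit log fluorescence against log PE molecules, convert each live singlet median, and subtract that sample's converted PE fluorescence-minus-one control, since bigger cells autofluoresce more.

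- I'll repeat on three days with log-phase cultures, including Jurkat as a negative and aiming for agreement within about 20%. Normal B cells should land in the tens of thousands.

Size doesn't invalidate the counts, but a large cell can carry more CD22 at a lower density. I'll measure diameters on the cell counter and also report approximate counts per square micrometre, since forward scatter is a poor ruler. If I end up using a different fluorochrome, antibody capture beads such as Quantum Simply Cellular are the alternative.

For targets, I want lines that differ severalfold on both measures and have single peaks, rechecked in the week of the assay. Lines also differ in how readily they die, so pinning a difference on CD22 would take graded re-expression in one knockout line.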